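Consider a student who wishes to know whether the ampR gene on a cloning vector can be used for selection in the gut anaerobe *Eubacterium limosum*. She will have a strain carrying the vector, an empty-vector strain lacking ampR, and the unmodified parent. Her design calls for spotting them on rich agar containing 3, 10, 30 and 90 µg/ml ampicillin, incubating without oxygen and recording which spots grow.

A quick verdict of "no protection" from these plates would confuse the failure of one drug with the failure of the gene. Although ampR can be ineffective on ampicillin agar, it permits selection on carbenicillin. For strain ATCC 8486 on reinforced clostridial agar at 37°C, with the gene strongly expressed from a plasmid, the effective range is about 15–25 µg/ml. Merely exchanging drugs would not repair the design, since that range falls between two of the student's doses.

She should test both antibiotics at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, placing 5 µl of marked and parent cultures on opposite halves. The selective range runs from the lowest dose that eliminates the parent to the highest that the marked strain tolerates. She then confirms a dose with matched dilutions of marked and empty-vector cells, and finally with fresh transformants, a no-DNA control and PCR.

If her system reproduces the range above, she should use 20–25 µg/ml carbenicillin. If it shifts, she should follow her own titration. Only if both drugs fail should she replace ampR.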